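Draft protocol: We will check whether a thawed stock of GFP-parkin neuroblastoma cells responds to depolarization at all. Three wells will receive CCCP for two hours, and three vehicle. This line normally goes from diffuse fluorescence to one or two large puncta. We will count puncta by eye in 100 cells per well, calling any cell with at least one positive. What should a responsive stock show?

Comments: Many units will be crowding into each counted object, so the tally will say little about quantity. In an inhibitor experiment that matters, because a shrunken, dimmed parkin punctum still counts as one, and area and intensity must be measured instead.

Your question is only whether puncta appear. Merging can turn twenty into one, but it cannot turn them into none, and one meets your criterion. Expect clearly more positive cells with CCCP.

1. Treat and count as drafted.
2. Compare the percentage of positive cells between CCCP and vehicle wells.
3. Record the stock as responsive if CCCP gives a clear increase.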